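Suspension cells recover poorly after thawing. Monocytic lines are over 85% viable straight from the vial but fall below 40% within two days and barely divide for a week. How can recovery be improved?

The likeliest cause is delayed apoptosis from freezing, made worse by seeding too sparsely. Dye exclusion straight after thawing misses cells that are already committed to dying, and monocytic lines depend heavily on density.

Thaw quickly at 37°C, dilute gradually into 10 mL of warm medium, and spin at 150 to 200 g for five minutes to remove the DMSO. Seed at about 500,000 viable cells per mL in RPMI with 20% FBS, using an upright T25 or a small well. For THP-1, include 0.05 mM 2-mercaptoethanol. Leave out selection antibiotics, top up rather than spinning repeatedly, and reduce the volume if live density falls below about 300,000 per mL. Return to 10% serum once they're doubling, which can take a week or more.

If they still crash, thaw a vial from another freeze alongside yours. If only yours fails, suspect freezing or storage. If both fail, try another serum lot and test for mycoplasma. A struggling culture can often be rescued with about 25% filtered conditioned medium from a healthy one, but a consistently bad batch is best replaced.

For the next bank, freeze log-phase cells at around five million per vial in 90% FBS and 10% DMSO, cool at 1°C per minute, and move them to liquid nitrogen the next day.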